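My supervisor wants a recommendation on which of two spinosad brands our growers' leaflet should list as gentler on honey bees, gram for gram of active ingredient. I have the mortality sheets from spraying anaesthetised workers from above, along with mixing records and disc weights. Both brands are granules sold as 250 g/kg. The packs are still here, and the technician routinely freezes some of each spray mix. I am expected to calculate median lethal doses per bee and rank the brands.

My ranking will depend on the doses, and at present those depend on two unverified labels. If one pack were a fifth understrength and the other a fifth overstrength, equally toxic formulations would appear to differ by a factor of 1.5. Errors that large are plausible, although the evidence is too slim to say how likely. Neither tidy mixing records nor good curve fits would expose them.

I will therefore start by sending three representative portions of each pack for validated chromatography against a certified standard. I need satisfactory recovery, agreement among portions and a repeat of anything unexpected.

Next I will have the frozen mixes analysed, after asking whether they were taken stirred at loading and stored with spiked stability controls. Without those controls, a low reading could reflect storage loss. Each should match product mass (g) × assayed content (g/kg) ÷ [1000 × volume (L)]. Otherwise I must look for settling, degradation, or a preparation or assay error.

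Then I will convert the disc weights from before, during and after each series, taking 1 µL/cm² as 100 L/ha. Measured concentration in g/L times that deposit gives the delivered g/ha, against which I will fit both mortality curves. I will also check that each series reached the field rate.

For nanograms per bee, I can multiply the delivered rate by 10 and by an average exposed area of 1.05 cm². That area can vary more than twofold among products, so a firm per-bee comparison needs residues from extra bees frozen straight after spraying.

If a rerun is necessary, I will weigh product in grams as 1000 × target g/ha × batch litres ÷ (deposit in L/ha × assayed g/kg). If analysis proves impossible, I will request lot certificates, mark the doses as nominal and decline to favour either brand on a modest difference.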